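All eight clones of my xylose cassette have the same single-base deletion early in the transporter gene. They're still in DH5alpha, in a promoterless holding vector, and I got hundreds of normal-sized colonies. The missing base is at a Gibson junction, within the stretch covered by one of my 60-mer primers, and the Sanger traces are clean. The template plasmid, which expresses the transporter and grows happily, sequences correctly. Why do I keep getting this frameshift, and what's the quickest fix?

The 60-mer is almost certainly responsible. Eight identical deletions suggest that the base is missing from the sequence you ordered or, less likely, that the synthesis was faulty. Ordinary oligo errors and Gibson repair errors would vary between clones. Selection against the transporter is unlikely, given the promoterless vector and healthy expressing template.

Align the sequence on the order form against the template, and check the overlapping primer and your assembly map too.

- If the base is missing from the order, correct it and reorder.
- If the order is right, request a resynthesis with PAGE purification, or redesign with a shorter primer carrying a 20 to 25 base overlap.

Then reamplify that fragment from the good template with a high-fidelity polymerase, treat with DpnI and reassemble with your other fragments. Sequencing three or four clones should be enough. Don't screen more of the old colonies, and discard the old primer and its PCR product.

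If the assembly has many pieces, it's quicker to repair one clone. Amplify it with short back-to-back primers that restore the base, then phosphorylate, ligate, DpnI treat and transform. Either route takes about three days once the primers arrive. Confirm by whole-plasmid sequencing, and if the deletion returns, move the junction outside the coding sequence.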